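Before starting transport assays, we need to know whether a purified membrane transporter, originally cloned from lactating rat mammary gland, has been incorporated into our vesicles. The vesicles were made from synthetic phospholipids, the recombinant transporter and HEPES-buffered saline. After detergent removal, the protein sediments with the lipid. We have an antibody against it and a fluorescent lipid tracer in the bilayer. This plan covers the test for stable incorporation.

Standard carbonate treatment followed by flotation is appropriate. That approach misleads when organelles are packed with casein, because incompletely extracted contents can travel with the membranes. Although this transporter has a mammary origin, our vesicles enclose only saline, so a micelle-dissociating buffer would serve no purpose.

We will incubate vesicles in 100 mM sodium carbonate, pH 11.2, for 30 minutes on ice to remove loosely adsorbed protein. A matched sample will stay in saline, and a lipid-free sample will show where aggregated transporter ends up.

Each sample will be adjusted to 40% sucrose, overlaid with 30% sucrose and then buffer, and centrifuged at 200,000 g for three hours at 4°C. We will collect fractions from the top, locate the lipid by fluorescence, and blot equal proportions of all fractions and the pellet.

Incorporation will be reported as transporter signal in the lipid fractions divided by total recovered signal. Protein that floats after carbonate will count as stably incorporated, provided the lipid-free control stays at the bottom. The transport assays will then establish whether it is functional.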